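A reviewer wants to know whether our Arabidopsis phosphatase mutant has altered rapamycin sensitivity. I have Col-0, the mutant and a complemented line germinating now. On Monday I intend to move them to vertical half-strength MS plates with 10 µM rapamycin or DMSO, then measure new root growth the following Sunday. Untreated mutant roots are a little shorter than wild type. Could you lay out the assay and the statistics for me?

The usual approach is to measure once at the end, but that assumes the drug works all week. On solid medium, roots can resume normal growth after only a day or two on 10 µM rapamycin. If growth is cut by 30% for two days out of six, you will see about 10%, or less if roots speed up with age. Differences between your lines will shrink too.

1. Pour plates shortly before Monday and keep them dark until use. Match DMSO at 0.1%, and give all three lines their own replicated controls. Add plates with about 0.6 µM AZD-8055, which inhibits TOR persistently.

2. Mark every tip on the back of the plate on Monday, then at the same hour each day through Sunday. This is the change that matters most. Look for precipitate as you go.

3. Scan with a ruler on Sunday and trace each segment between marks.

4. For each line and day, compute R = mean segment on drug / mean segment on DMSO. This also allows for your mutant's slower growth. Plot R by day with error bars based on plates.

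5. Pick one window for all three lines, from a pilot if possible. If R rebounds towards 1, use the early period, probably Monday to Wednesday, and report recovery time separately. If R drops and stays down, use the plateau or the total.

6. Fit log growth in that window against line, treatment and their interaction, with plate as a random effect. The interaction answers the reviewer. Include the whole time course in your figure.

Support for the fading is slim, and precipitation is only a suspected cause, so check your own curves. A rebound confined to rapamycin should not be read as resistance, and a higher dose may just add precipitate. To claim altered TOR sensitivity, also compare the concentrations that halve growth in an AZD-8055 series of roughly 0.03–10 µM.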